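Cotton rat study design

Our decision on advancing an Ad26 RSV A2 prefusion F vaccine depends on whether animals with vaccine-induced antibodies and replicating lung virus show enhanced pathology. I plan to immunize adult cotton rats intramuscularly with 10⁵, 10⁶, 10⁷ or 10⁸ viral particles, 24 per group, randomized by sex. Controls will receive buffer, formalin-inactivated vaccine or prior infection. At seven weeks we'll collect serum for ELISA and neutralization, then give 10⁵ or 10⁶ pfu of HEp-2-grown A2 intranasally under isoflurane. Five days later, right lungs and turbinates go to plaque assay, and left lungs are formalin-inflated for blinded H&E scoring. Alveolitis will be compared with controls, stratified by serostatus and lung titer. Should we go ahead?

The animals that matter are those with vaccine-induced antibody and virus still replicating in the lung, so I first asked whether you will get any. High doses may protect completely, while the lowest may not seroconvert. Is there any room between those outcomes? Prefusion F is a potent immunogen, the challenge matches the vaccine strain, and cotton rat lungs are easy to protect. Almost any animal that seroconverts may therefore clear its lungs, leaving only nonresponders infected. Tenfold more A2 may not overcome that immunity and could add background inflammation. Stratification cannot fill an empty category, so clean histology could look reassuring without testing your question.

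You need antibodies that are present but protect incompletely. A subgroup B strain should still be recognized but neutralized less well. F is well conserved, though, so strong responses will probably cross-protect, and vaccination must also be marginal. Tenfold dose steps could skip that window.

I would hold the full study and make two changes. Challenge with subgroup B at the ordinary 10⁵ pfu, controls included. Then concentrate animals at barely seroconverting doses, located by a pilot in two- to threefold steps from 10⁵ to 10⁶ particles, sizing groups from the fraction with both antibody and lung virus.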